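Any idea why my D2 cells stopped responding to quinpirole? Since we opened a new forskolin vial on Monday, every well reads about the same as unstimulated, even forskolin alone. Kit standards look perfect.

The new forskolin is almost certainly the problem. D2 is Gi-coupled, so you only see quinpirole work when there is raised cAMP to suppress. With forskolin alone reading at baseline, you have no window, and the receptor may be perfectly fine. Good standards show that the detection chemistry works.

These are the possibilities, likeliest first:

- The stock may be too dilute. Check the mass on the vial against your calculation, since the pack size may have changed. A 10 mM stock is about 4.1 mg/mL.
- It may not have dissolved, or may have precipitated on dilution. Make it up in anhydrous DMSO, vortex until clear and dilute into warm buffer with prompt mixing.
- The vial may be wrong or bad. Check that the label doesn't say 1,9-dideoxyforskolin, the analogue that doesn't activate adenylyl cyclase.
- Something else may have changed on Monday, such as IBMX being left out of a fresh batch of stimulation buffer.

One small plate should settle it. Run the current stock at 0.1, 1, 10 and 30 µM beside an old aliquot or some borrowed from another lab, with matched DMSO and your usual IBMX. Include a stimulus that doesn't depend on forskolin, such as 1 µM isoproterenol if these are HEK293 cells.

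If the other forskolin works, discard your stock and remake it, and ask the supplier for a replacement if a carefully made one also fails. If nothing raises cAMP, remake the buffer and IBMX, check the cell count and lysis step, which the standards don't test, and then thaw an earlier passage.

Once the response is back, choose a forskolin concentration giving about 50 to 80% of maximum, often 1 to 10 µM, and rerun quinpirole from 0.1 nM to 10 µM. Store single-use aliquots at −20 °C, and keep a few back to compare with the next lot.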